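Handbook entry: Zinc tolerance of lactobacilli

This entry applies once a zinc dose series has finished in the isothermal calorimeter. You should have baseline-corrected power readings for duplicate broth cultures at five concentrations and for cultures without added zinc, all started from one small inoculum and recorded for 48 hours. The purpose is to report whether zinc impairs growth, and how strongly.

Report maximal rate and apparent nutrient affinity for every metabolic phase. The initial growth rate blends the two and misses later damage.

1. Plot power P against accumulated heat H, because this removes lag differences.
2. Separate phases using peaks and shoulders, since their sensitivities can differ. Never reset H.
3. Fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each phase. This distinguishes maximal rate r0 from half-saturation constant Hf, with H0 marking nutrient exhaustion. Skip transitions, stress tails and phases peaking before H0/2, which the model cannot describe.
4. Refit over different ranges, because r0 and Hf become inseparable when the peak lies near H0/2.
5. Plot y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose), so that doses are compared at one nutrient level. From the control at (0.5, 0.5), downward means lower maximal rate, toward the origin means lower affinity, and sideways means compensation.
6. Record both coordinates per phase and check that duplicates agree, since the method has had little validation.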